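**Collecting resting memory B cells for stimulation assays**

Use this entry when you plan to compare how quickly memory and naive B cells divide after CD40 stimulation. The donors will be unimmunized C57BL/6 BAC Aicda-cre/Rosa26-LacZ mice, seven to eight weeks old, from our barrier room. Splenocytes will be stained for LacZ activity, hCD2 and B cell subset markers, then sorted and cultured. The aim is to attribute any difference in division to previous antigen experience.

Do not assign cells to the memory tube merely because they are mature, LacZ⁺ and hCD2⁻. In such donors, just under a tenth of splenic transitional T2 cells are labeled, much the same as mature B cells. Immature cells express a little Aicda, too little for hCD2 staining to reveal.

1. **Check the colony first.** This step matters most, because results are not uniform across labs. Use about three unimmunized mice with the donors' driver, reporter and age. Include a Cre-negative littermate to define background signal.

2. **Record three labeled fractions.** Measure CD93⁺ T2 cells (b), mature hCD2⁻ non-germinal-center B cells (f) and germinal center cells. The last shows whether the reporter works where Aicda is strongly expressed. Treat b/f as a crude, unvalidated indication of the developmental contribution, since commensal or self antigens may also generate labeled mature cells.

3. **Narrow the gate when b is substantial.** Cells labeled early likely persist as naive cells after losing CD93, so a maturity gate is insufficient. Our first choice is to select IgG⁺ or IgA⁺ cells within the mature LacZ⁺hCD2⁻ population. Admit IgM⁺ cells only if they fall outside the marginal zone gate and express CD73, CD80 or PD-L2. How pure this fraction is, and how much memory it omits, remain open questions.

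4. **Assess enrichment if needed.** Sequence the JH4 intron from the sorted fraction, unlabeled cells and LacZ⁺hCD2⁺ cells. Divide mutations by bases sequenced for each. A value above that of unlabeled cells supports enrichment but gives no purity figure, as even current expressers can be largely unmutated.

5. **Fix the definition before culturing.** The simple gate is acceptable when b is near zero and germinal center labeling is good. When b approaches f, culture only cells with independent evidence of memory, and accept the smaller yield.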